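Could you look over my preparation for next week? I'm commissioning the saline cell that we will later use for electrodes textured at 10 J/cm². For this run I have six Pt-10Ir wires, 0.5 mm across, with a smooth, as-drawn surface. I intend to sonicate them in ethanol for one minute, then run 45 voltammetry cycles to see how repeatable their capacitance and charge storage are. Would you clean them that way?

I would. The time to avoid that bath is after femtosecond texturing, when capacitance matters. Pt-10Ir lased near 10 J/cm² loses pieces of its texture within a minute of ethanol sonication, and CO₂ snow is the better cleaner there. Your six wires are smooth and as drawn. They have no laser-built features or deposit for the bath to strip, and ultrasound will help remove handling grease and dust.

Here is the plan I suggest:

1. Place each wire in its own vial of fresh ethanol and sonicate for one minute.
2. Rinse with clean ethanol, then thoroughly with deionized water, since leftover alcohol can distort platinum voltammograms.
3. Hold each wire by its connection end and expose the same measured length to the saline, so that the areas match.
4. Run your 45 cycles with the same potential window and scan rate throughout, and compare the same late cycles across wires.

Go ahead with the ultrasonic bath for all six.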